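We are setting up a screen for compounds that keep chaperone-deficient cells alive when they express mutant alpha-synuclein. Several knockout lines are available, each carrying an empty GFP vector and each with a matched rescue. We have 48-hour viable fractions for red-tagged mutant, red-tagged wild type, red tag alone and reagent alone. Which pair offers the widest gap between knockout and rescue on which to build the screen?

The screening window depends on how much death there is to prevent, so begin with the sources of death.

Let R be viability after reagent alone. Introducing and expressing the tag multiplies this by a factor t, and using the mutant fusion changes it by a further factor m. Thus V(tag) = Rt and V(mutant) = Rtm.

The customary ratio, V(mutant) / V(tag), leaves only m. Yet losing a chaperone may chiefly lower t. If the tag were to halve survival only in the knockout, with m unchanged, a twofold window would vanish from the calculation and you might discard your best pair.

Dividing by R retains tm. Therefore, divide every construct's viability, controls included, by its own line's R. Unless t is approximately one throughout, rank pairs by rescue minus knockout on that scale. Check R itself for unequal reagent damage, and check the ranking with identical gates, since reagent wells lack a red population.

Compare mutant with wild type before describing the screen as mutation-specific. Evidence for low t is narrow, so measure it in the very derivatives you will screen.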